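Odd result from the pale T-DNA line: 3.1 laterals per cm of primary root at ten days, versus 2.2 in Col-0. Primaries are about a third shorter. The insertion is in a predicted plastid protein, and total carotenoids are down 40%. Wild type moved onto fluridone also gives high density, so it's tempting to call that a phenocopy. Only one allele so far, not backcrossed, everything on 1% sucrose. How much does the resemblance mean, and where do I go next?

The resemblance means little so far, because the shorter primary explains essentially all of your mutant's density difference. A root two-thirds as long with the same number of laterals would give 3.3 per cm, and you have 3.1. Many things that impair plastids shorten roots, and low carotenoids can be a consequence of almost any chloroplast defect.

Transfer to fluridone does more than shorten the root. It adds laterals on the existing part, apparently through a temporary rise in auxin, and reduces them on new growth. That makes it a poor model for lifelong carotenoid deficiency, which gives fewer laterals when severe.

I would work in this order:

- Replot your mutant data as lateral number against primary length. Then compare the mutant with younger Col-0 of equal root length. If they match, slow growth is sufficient explanation. For the fluridone plants, count above and below the tip's position at transfer separately, since totals can hide both effects.

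- Start the backcross and order a second allele now, since T-DNA lines often carry other mutations. Genotype about 100 F2 plants to see whether pallor and short roots both follow the insertion. If no second allele exists, use genomic complementation or CRISPR.

- Follow 20 to 30 seedlings per genotype from days five to twelve, on shared plates in three sowings. Calculate density over the branched zone and clear a subset to stage primordia, which separates initiation from emergence. Measure mature cortical cells too, because shorter cells crowd normally patterned laterals.

- Compare 0 and 1% sucrose, with about 30 mM mannitol as an osmotic control. A defect that worsens without sugar suggests carbon limitation, while improvement in dimmer light suggests photodamage.

- Check chlorophyll alongside carotenoids. A proportional fall favours a general plastid defect. HPLC is worthwhile if carotenoids are disproportionately low, and phytoene accumulation would point to the step that fluridone blocks.

If a branching difference survives those checks, grow both genotypes from germination on roughly 0, 10, 30 and 100 nM fluridone, looking for a dose that lowers wild-type carotenoids by 40%. That is a fairer comparison than abruptly bleaching seedlings that already carry primordia, although even a match would not establish a shared mechanism.

For now, describe the line as pale and short-rooted, with about the normal number of laterals.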